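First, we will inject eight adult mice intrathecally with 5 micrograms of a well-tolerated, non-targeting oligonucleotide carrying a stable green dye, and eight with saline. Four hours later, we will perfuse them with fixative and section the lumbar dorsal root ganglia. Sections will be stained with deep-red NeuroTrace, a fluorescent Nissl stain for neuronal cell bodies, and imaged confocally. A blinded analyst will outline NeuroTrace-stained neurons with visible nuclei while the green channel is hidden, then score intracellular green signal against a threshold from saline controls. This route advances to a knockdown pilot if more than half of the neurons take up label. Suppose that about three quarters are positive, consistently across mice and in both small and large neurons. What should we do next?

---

Lumbar dorsal root ganglia adjoin the cerebrospinal fluid space along the roots, so substantial exposure four hours after intrathecal injection is plausible. The first question is whether the signal really lies inside neurons. Satellite glia wrap each cell body closely and can accumulate oligonucleotide, creating a bright rim. However, a confocal section through the nucleus is only a micrometre or two thick, while the neurons are roughly 15 to 50 micrometres wide. Rim contamination would preferentially inflate small cells, so similar positivity in large ones argues against it.

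Autofluorescence from lipofuscin and fixative could also appear green, but it occurs equally in saline animals and is built into the threshold. Deep-red NeuroTrace is spectrally well separated, and outlining with the green channel hidden prevents selection of bright cells. Agreement across eight mice makes it unlikely that a few unusually good injections account for the margin between one half and three quarters.

The label may also move before imaging. Nucleases could release the dye, or fixation could let some extracellular oligonucleotide enter cells. Four hours allows little breakdown of the stabilised chemistries normally used for knockdown, and aldehyde perfusion crosslinks the tissue without the abrupt membrane extraction caused by solvents. Some redistribution is possible, but nothing described suggests that it accounts for most positive neurons.

Finally, much of the internalised material will be passing through endosomes towards lysosomes, with only a small fraction escaping to reach RNA. Fluorescence therefore cannot predict the depth of knockdown. That would matter if efficacy were being claimed, but the present criterion concerns delivery alone, and a pilot measuring target RNA is the direct test of whether that delivery is productive.

The result meets the agreed threshold comfortably, and it can be taken with good confidence to show that the route delivers label to most lumbar sensory neurons. None of these concerns warrants another uptake experiment. The next step is to proceed to the knockdown pilot.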